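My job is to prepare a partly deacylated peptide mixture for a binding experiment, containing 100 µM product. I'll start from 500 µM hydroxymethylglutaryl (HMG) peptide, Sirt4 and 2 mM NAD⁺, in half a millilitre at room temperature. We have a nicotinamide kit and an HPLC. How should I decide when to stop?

The kit would be quickest, but it tells me what was spent, and leaves me to assume where it went. If some goes elsewhere, I credit too much to the destination I care about. Exercise physiologists do this when they treat all fluid not passed as urine as retained, although a concentrated milk drink can send water out through the bowel.

My unrecorded loss would be NAD⁺ that Sirt4 simply hydrolyses. Stopping at 100 µM nicotinamide would leave me with only about 40 µM product. Acetyl peptide gives roughly one for one, but HMG peptide, despite being a proper substrate, stimulates turnover that leaves its acyl group attached. A no-peptide tube wouldn't show that.

The thinly supported 40% figure implies releasing roughly 250 µM nicotinamide, enough to inhibit Sirt4 strongly, so I'll remove it with nicotinamidase as it forms and rely on the HPLC. In a pilot, I'll quench timed aliquots, including time zero, with equal volumes of 0.5% trifluoroacetic acid and quantify both peptide forms against HPLC standards. That will set the stopping time, and I'll measure product directly again in the final mixture.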